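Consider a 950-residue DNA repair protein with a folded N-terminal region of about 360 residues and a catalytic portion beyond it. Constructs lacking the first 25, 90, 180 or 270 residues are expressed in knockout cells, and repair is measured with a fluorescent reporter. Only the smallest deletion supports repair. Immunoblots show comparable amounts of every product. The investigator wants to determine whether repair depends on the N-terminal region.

Start with what a cut does. It removes some sequence, and it leaves a new end on the sequence that remains. As a bookkeeping model, write the activity after deleting x residues as

A(x) = P(x) × F(x) × R(x).

P is relative abundance. F is the activity the protein would have if the loss of sequence were the only effect. R, between 0 and 1, accounts for harm done by a leftover piece of the region through misfolding, mislocalization or inhibition.

The blots show that P is near 1. An inactive construct therefore means that either F or R is near zero, and only the first implies a requirement. Cuts at 90, 180 and 270 all leave part of the fold, so R could be near zero for all three. Further cuts inside the region cannot be relied on to separate the terms.

When no piece remains, however, R returns to 1. If F is appreciable, activity will reappear as the deletion grows. The procedure follows from this.

1. Locate the region's end using structure, prediction and conservation.
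2. Delete through it at several points, such as 355, 365 and 380, because the boundary is uncertain.
3. Truncate from the opposite end too, so that each portion is tested alone.
4. Assay every construct, including mislocalized ones, with enough sensitivity to distinguish weak repair from none.
5. Plot 100 × (signal − null)/(wild type − null) against x, and confirm any rise in independent isolates.
6. Coexpress inactive constructs with wild type. Inhibition suggests interference, although its absence cannot exclude a remnant harming its own molecule.

Recovery shows that the region is dispensable in this assay, at the activity level measured. Continued failure of an abundant remainder that still binds partners supports a requirement, which alanine substitutions in the full-length protein can probe. The model shows why recovery is possible, but it predicts neither its frequency nor its mechanism.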